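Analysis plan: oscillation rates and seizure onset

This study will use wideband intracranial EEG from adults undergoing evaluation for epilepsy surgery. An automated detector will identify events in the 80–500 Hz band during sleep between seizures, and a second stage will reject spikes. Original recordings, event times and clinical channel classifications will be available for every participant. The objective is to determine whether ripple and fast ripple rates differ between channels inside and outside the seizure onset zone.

Detections arise whenever enough energy crosses the filter, including energy from brief oscillations centered below its edge. These survive spike rejection and may form roughly a fifth of events, so detection alone will not establish frequency.

We will calculate each event's Stockwell spectrum from unfiltered data at the detection envelope's maximum. After addressing line noise, we will seek peaks across 60–500 Hz. Channel rates will be reported separately for gamma (below 80 Hz), ripples (80 to under 250 Hz) and fast ripples (250–500 Hz). Because the gamma fraction varies, we will state it for each participant.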